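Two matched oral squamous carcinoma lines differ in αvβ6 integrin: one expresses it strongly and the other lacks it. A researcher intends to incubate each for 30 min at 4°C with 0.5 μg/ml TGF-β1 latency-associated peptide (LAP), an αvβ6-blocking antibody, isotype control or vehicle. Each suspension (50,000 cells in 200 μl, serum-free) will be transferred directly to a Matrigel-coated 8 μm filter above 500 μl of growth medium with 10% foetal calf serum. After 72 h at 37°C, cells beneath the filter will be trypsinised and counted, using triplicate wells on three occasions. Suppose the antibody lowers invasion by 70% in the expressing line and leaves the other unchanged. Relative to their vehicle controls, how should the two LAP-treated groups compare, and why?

Let's start with what LAP touches. Its RGD motif binds αvβ6 tightly, and because we supply it in solution, it occupies the receptor without providing traction. The antibody tells us that about 70% of invasion in the expressing line needs that receptor.

Will the block last 72 hours? We have roughly 6–9 nM LAP dimer, transferred without washing, and about 2 nM even after it equilibrates across both chambers. Uptake and proteolysis may erode that, but we start with a substantial excess over the receptors on 50,000 cells.

Could LAP instead be mopping up TGF-β1 from the serum or cells? It can, but most of that growth factor is already latent. To explain a large fall, the small active pool would have to drive much of the invasion, and we would then expect some inhibition in the negative line too. TGF-β1 activated by αvβ6 itself may contribute, but losing that is also a consequence of occupying the integrin.

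So we expect LAP to reduce invasion substantially in the expressing line, plausibly approaching the antibody's 70%, while the negative line stays near its vehicle control. Soluble LAP acts as a competitive αvβ6 antagonist, and only one line depends on that integrin.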